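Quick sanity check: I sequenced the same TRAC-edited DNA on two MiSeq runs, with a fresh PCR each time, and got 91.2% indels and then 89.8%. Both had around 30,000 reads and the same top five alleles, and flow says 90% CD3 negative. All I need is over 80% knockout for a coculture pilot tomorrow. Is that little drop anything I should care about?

No, that drop is nothing to worry about. A difference of 1.4 percentage points is normal between independent PCRs and sequencing runs, and since it was the same DNA, the editing itself hasn't changed. The matching top alleles and 90% CD3 negative cells by flow both support a knockout comfortably above your 80% threshold.

Record it as about 90% and go ahead with the coculture tomorrow.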